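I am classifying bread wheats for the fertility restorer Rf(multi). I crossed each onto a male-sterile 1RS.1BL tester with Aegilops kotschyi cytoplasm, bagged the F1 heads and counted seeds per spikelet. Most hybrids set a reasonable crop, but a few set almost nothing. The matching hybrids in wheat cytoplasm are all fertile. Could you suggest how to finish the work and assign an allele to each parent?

Your fertile controls implicate the cytoplasm, but they cannot place the fault on the parent's 1BS arm, where Rf(multi) lies. A wheat with a functional allele can give a nearly sterile F1 and then restore normally one backcross later, at the same single dose. Leave those parents unclassified for now.

1. Pollinate each sterile F1 with the 1RS.1BL maintainer. This retains the cytoplasm, and any intact 1BS in the progeny must come from your candidate.
2. Use markers or chromosome banding to find the 1B + 1RS.1BL plants, about half the family.
3. Grow them beside a known single-dose restorer, the sterile tester and wheat-cytoplasm controls. Bag heads and score each plant.
4. Compare with the single-dose restorer, which should set about 2 seeds per spikelet. Recovery to that level is the likeliest outcome and indicates a functional allele.

Declare an allele nonrestoring only if sterility persists in further backcrosses and with a second tester. The F1 effect is unexplained and the evidence for it is limited, so let each parent's own progeny settle its classification.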